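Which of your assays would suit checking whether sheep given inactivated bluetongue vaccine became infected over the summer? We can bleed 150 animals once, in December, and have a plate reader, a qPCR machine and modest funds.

I'd use a pan-bluetongue real-time RT-PCR on EDTA blood. Viral RNA stays associated with red cells for weeks to months, while any trace from inactivated vaccine is brief. The catch is that sheep infected early in summer may be negative by December, so positives give you a minimum estimate and negatives don't exclude infection.

The standard VP7 competitive ELISA won't separate infection from vaccination, because both induce those antibodies. An ELISA against a nonstructural protein such as NS3 could catch earlier infections, but availability and validation are limited, and repeatedly vaccinated sheep can react to residual proteins in the vaccine. Use one only if you can check it against uninfected sheep given the same product.

Collect EDTA blood and serum as early in December as possible. Refrigerate the blood and freeze the serum. To save money, test pools of five and retest positive pools individually, first checking that a weak positive survives that dilution. Include an extraction control and denature the double-stranded RNA as the protocol directs.

If you have unvaccinated sheep that grazed alongside, make 20 to 30 of them part of your 150 and test them by VP7 ELISA. Homebred lambs over six months old, past most maternal antibody, give cheap evidence of circulation this season. Bluetongue is notifiable in many countries, so report positives promptly.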